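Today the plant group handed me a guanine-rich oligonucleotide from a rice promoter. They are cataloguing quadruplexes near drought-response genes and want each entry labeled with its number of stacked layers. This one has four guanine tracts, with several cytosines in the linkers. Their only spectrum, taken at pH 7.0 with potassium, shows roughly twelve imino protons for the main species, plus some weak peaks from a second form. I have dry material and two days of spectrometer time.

I cannot enter three yet. Linker cytosines might pair over an end quartet, and their switching between protonated and neutral states could flatten all four of its iminos at pH 7. I need a pH series on one folded sample, reaching well below 6. Simply lowering the temperature might leave the loops moving and the signals missing.

1. I will start in 20 mM potassium phosphate with 30 mM KCl, since extra salt can add broad background after an acidic quench. I will compare fast and slow cooling at about pH 5.8 and 7.2, and keep the preparation richest in their main species.

2. I will measure that sample at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. I will never reanneal between points, because that changes the mixture.

3. At every point I will check conformer ratios from resolved aromatic peaks. Iminos coming and going within a steady fingerprint suggest local exchange, while a fresh set of peaks suggests another fold.

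4. I will integrate where the iminos are fullest, probably on the acidic side. The quartet count is A/(4a), with A the main conformer's total Hoogsteen imino area and a its average resolved one-proton area. Counting peaks would miss coincident protons. Alkaline points only lend support, as solvent exchange also removes signal.

5. I will compare the number of H5–H6 TOCSY cross-peaks with the number of cytosines, since a deficit flags exchange or overlap. Guanine H8 shifts that move with pH should locate the affected layer.

6. I will trace cyclic H1–H8 NOEs around each quartet at the counting pH, ordering site-specific nitrogen-15 labels if overlap blocks assignment.

The precedent is slim and the mechanism inferred, so this DNA may have a different pH window or none. My acidic count goes into the catalogue only if the fold survives the titration.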